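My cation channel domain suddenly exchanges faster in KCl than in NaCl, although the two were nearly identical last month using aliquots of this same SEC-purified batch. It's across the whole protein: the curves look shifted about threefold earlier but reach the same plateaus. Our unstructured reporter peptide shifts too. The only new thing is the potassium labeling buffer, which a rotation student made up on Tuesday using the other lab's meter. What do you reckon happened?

Your potassium buffer is almost certainly about 0.5 pH units too high. That gives threefold faster intrinsic exchange, which explains why the reporter moves too.

1. Most likely, the student missed the isotope correction. Since pD is the meter reading plus 0.4, titrating until the display shows the target pD speeds exchange about 2.5-fold.
2. Otherwise, the meter was miscalibrated, or the buffer was adjusted at a different temperature, which matters especially for Tris.

Read both labeling buffers on your own freshly calibrated meter at the labeling temperature, and ask what number the student aimed for. Remake the potassium buffer to match the sodium reading, then confirm with the reporter alone before using more protein. If the readings already agree, remake both side by side. Write the target on the recipe as "uncorrected meter reading."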